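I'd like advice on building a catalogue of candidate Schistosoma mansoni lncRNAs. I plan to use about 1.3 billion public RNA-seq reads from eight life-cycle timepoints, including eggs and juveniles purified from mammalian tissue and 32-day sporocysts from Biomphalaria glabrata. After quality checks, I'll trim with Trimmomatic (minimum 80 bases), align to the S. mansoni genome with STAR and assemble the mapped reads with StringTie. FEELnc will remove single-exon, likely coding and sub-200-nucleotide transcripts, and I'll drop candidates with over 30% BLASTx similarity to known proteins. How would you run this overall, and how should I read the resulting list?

My first thought is that the sporocyst libraries could contain plenty of snail RNA, and a snail noncoding transcript would pass the coding filters. But assembly comes after alignment to the parasite genome. To produce a false candidate, snail reads of at least 80 bases would have to match that genome closely and support a spliced transcript over 200 nucleotides long. Molluscs and flatworms are too divergent for that to happen often. The sequences that might cross-map, such as rRNA, conserved coding genes and simple repeats, should mostly fail the later filters. I'd expect lower mapping rates and very few false entries, and the same reasoning covers mammalian carryover.

I'm more inclined to wonder about the parasite's own transcripts. Its genome is rich in repeats, and fragments of incompletely annotated mRNAs can look noncoding. Requiring splicing and removing protein matches will deal with much of this, so I'd expect some doubtful individual entries without the catalogue being undermined.

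I'd therefore run the plan essentially as written. I'd first check that each library's reads are long enough to survive the 80-base minimum, and record strandedness. Then I'd run two-pass STAR with stringent matching, assemble each library with StringTie, merge against the current annotation, and apply FEELnc and BLASTx, adding an E-value threshold so that short chance matches don't remove good candidates. I'd flag repeat overlaps and candidates lying close to coding genes on the same strand. Comparing sporocyst-only candidates with the snail genome is a cheap final check.

I'd read the result as a credible list of candidate spliced S. mansoni lncRNAs, including those from sporocysts. It will omit single-exon transcripts and, in poly(A)-selected libraries, most nonpolyadenylated ones. Absence from a shallowly sequenced stage is weak evidence of stage specificity, and function would need separate testing.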